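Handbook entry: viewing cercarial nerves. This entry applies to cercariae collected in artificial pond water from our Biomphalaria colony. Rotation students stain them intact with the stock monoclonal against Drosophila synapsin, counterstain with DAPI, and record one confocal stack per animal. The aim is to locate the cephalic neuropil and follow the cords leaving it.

Fluorescence appears where antibody both enters the larva and finds an intact epitope. Dim nerves can reflect failure of either.

1. Add an equal volume of 8% formaldehyde in artificial pond water, mix vigorously, and leave for 2 hours. This fixes the tissue at 4%.
2. Rinse, then incubate for 20 minutes in 1% SDS in PBS to admit antibody.
3. Proceed to rinsing and blocking without Proteinase K, which probably digests the synapsin epitope.
4. After staining, assess the nerves themselves. Tubulin-labeled flame cells can stay bright when neural labeling is gone.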